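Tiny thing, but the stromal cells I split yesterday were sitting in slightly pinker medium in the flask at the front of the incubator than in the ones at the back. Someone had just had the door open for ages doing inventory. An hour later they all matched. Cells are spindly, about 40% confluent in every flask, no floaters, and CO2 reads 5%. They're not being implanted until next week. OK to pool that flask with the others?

Yes, go ahead and pool it. With the door open, CO2 escaped and the medium in the front flask turned slightly alkaline, which makes phenol red look pinker. The color came back once the CO2 recovered, and stromal cells tolerate a brief shift like that well.

Matching confluence, spindly cells and no floaters all say they're fine. Feed as usual and pool at the next split or harvest, at around 70 to 80% confluence, which they may reach before next week's implant.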